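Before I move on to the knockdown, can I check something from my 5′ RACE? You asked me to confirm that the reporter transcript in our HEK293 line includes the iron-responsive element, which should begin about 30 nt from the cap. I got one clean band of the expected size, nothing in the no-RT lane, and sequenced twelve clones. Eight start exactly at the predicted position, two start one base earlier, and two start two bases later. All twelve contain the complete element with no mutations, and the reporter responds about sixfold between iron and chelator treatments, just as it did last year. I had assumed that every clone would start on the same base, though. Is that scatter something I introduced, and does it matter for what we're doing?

That scatter is normal, and it doesn't matter for your experiment. Go ahead with the knockdown.

RNA polymerase II rarely starts at a single base. Even sharply focused promoters use a small cluster of neighboring positions, so eight of twelve clones at the predicted site and the rest within two bases is just what you'd expect. The method can contribute a little too, since reverse transcriptase can add an untemplated base at the cap, usually read as an extra G, or stop slightly short. You can't cleanly separate those possibilities from these clones, and you don't need to.

What matters is that the element is intact and close enough to the cap for bound iron regulatory protein to block ribosome recruitment, which works best within roughly 40 nt. Yours begins about 28 to 31 nt from the cap in every clone. The single band, clean no-RT lane and unchanged sixfold response all agree, so I wouldn't sequence any more.

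For the knockdown, keep the iron and chelator doses and timing as they are, and run untreated, iron and chelator conditions in both the knockdown and non-targeting control cells. If you're using siRNA, two independent ones at about 10 nM, assayed at 48 to 72 hours with a western to confirm depletion, is a good starting point. Compare the normalized reporter values in each condition as well as the fold response, because the ratio alone won't tell you whether you've lost repression or lowered maximal expression.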